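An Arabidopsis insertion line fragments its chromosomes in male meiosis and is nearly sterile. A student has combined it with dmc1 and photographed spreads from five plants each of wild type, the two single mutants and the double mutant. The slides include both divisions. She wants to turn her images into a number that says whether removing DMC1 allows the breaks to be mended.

It is natural to count metaphase I cells with ten neat univalents as repaired, but this assumes that all damage is visible.

Let p be the fraction of cells with unrepaired breaks, and v the chance that such a cell shows fragments at a given stage. Ignoring background, the observed fragmented fraction is F = p × v. A low F can therefore mean good repair or poor visibility.

While sisters are joined, cohesion can probably hold broken pieces in place, keeping v low. Centromeric cohesion persists until anaphase II, so F best reflects p from then on. This requires meiocytes that finish both divisions despite damage, as those of Arabidopsis do. The procedure follows.

1. Base the verdict on anaphase II to early telophase II, with roughly 50 or more cells per genotype across the plants. Keep metaphase II apart.
2. Score metaphase I and anaphase I separately for univalents, tangles, bridges and fragments. Whole chromosomes segregating unequally do not count as broken.
3. For every plant and stage, calculate F = fragmented cells / cells scored. Compare the double with both singles, treating plants as replicates.
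4. Calculate D = F(late) − F(meiosis I). A D above that of dmc1 suggests hidden damage.
5. Because F saturates at 1, also grade fragment numbers and bridges in all four genotypes to detect partial repair.
6. Count seeds per silique. Repaired univalents still segregate randomly, so full rescue predicts the low fertility of dmc1.
7. Confirm that breaks form, since their absence also lowers p. To test whether any improvement needs recombination, remove RAD51 or XRCC3 as well.

Repair is restored only if breaks form and late F stays near that of dmc1. Masking by cohesion is an inference, and unresolved chromatid links may also snap late, so measure D yourself and never borrow it as a correction factor.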